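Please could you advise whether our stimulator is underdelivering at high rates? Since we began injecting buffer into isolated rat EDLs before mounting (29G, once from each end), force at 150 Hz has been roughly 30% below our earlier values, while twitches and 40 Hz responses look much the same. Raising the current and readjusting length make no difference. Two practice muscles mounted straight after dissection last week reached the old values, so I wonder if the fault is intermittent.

Needle damage is a much likelier cause than the stimulator, since your two uninjected muscles gave the old values. Two lengthwise passes can cost a rat EDL roughly 30% of its maximal force even without fluid, possibly because each track crosses many oblique fibres. The loss shows mainly at high frequencies, so twitches can look normal. Swelling, extra time without oxygenation or an unsuitable buffer are less likely causes.

To confirm, mount one EDL uninjected after a matched delay and needle its partner without fluid, then test both at 150 Hz on the same channel, repeating in two or three rats. If the needle alone reproduces the deficit, you have your cause. If buffer-injected muscles are much weaker than needle-only ones, examine the volume and buffer.

For needle damage, try fewer or shorter passes before reducing volume, as about 10 µL per pass should add little. A 33G or finer needle and delivery over 30 seconds may help, but check by measuring force. For delay, inject with the muscle submerged in oxygenated Krebs. For the buffer, try fresh bath solution, as high potassium or incorrect tonicity impairs excitability. Allow 30 minutes to equilibrate, but don't count on force returning. Use vehicle-injected partners with identical passes as your controls, take baselines after injection, and report absolute specific force alongside any percentages.

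Should directly mounted, uninjected muscles also fall short, put an oscilloscope with a differential probe across the electrodes in the filled bath and look for missing or sagging pulses during a 150 Hz train.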